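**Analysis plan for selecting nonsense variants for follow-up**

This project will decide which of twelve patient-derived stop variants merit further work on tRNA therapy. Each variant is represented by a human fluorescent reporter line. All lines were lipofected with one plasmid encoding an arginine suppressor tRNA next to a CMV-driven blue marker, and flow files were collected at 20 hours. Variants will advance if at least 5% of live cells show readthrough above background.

The customary analysis would confirm delivery from the blue signal and discard variants below the cutoff, but this could reject variants that respond well. A strong Pol II cassette can reduce severalfold the fraction of cells showing activity from a Pol III gene on the same plasmid, potentially to below 2%. Neither marker frequency nor responder brightness reliably reveals this loss.

We will therefore exclude no variant on the existing files alone. Using a reporter known to respond, we will first compare the current plasmid, a tRNA plasmid lacking all Pol II cassettes, and that plasmid with a separate marker. Copy numbers will be equal, and promoterless filler will equalize mass. Marker-only and inactive-CMV controls will assess background and size effects. At 12 and 20 hours, we will calculate positives over all live cells and tabulate brightness separately.

If the current plasmid yields fewer positives, we will retest all twelve variants with a design that preserves readthrough before applying the cutoff. We will not rescale the old percentages, because the evidence is too narrow to support a fixed correction factor.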